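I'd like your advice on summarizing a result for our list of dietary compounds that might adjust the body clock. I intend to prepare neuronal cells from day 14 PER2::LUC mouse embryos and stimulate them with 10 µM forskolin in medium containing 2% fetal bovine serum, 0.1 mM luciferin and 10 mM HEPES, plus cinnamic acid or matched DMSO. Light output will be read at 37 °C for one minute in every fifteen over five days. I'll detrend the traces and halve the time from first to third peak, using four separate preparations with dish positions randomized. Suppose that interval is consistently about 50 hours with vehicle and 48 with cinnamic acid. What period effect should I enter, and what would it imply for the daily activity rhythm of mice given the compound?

Enter a shortening of about one hour, from 25 to 24 hours or 4%, in cultured neuronal cells. I'd expect treated mice to have a somewhat shorter free-running rhythm in constant darkness, provided enough compound reaches the brain.

First to third peak spans two cycles, and four randomized preparations make the difference credible. Could the dish give the wrong direction? These cells use the same core feedback loop as the suprachiasmatic clock, so a reversal would need some opposing action, and nothing here suggests one. Metabolism and neuronal coupling may well shrink the effect. Under a normal light cycle, the mice would stay at 24 hours, perhaps becoming active slightly earlier.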